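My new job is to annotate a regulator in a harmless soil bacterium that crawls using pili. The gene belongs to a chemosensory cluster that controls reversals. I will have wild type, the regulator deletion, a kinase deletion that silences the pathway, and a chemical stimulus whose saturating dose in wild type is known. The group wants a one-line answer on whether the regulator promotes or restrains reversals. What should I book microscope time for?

Ordinarily I would compare strains at the saturating dose, where reversals are plentiful, but a low count there could mean either too little signal or too much. In Myxococcus xanthus, disabling an inhibitory domain of the kinase FrzE raises reversals at low stimulus and stops them at high stimulus, so a brake can pass for a required activator. The mechanism isn't settled. I can't assume that my organism does this, or at what dose, but a few more chambers cost little.

First, I'll run all three strains with no stimulus and at roughly a quarter, half and all of the saturating dose. The kinase deletion will show what a silent pathway looks like.

Second, I'll confirm movement in every condition, since stalled cells also score no reversals.

Third, I need to exclude stick-slip movements. A workable scheme in Myxococcus is to image every 15 seconds, follow each cell for at least 10 minutes, and count only direction changes where FrzS-YFP switches poles. I'll need an equivalent polarity marker, and I could miss very fast or incomplete switches.

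Fourth, I'll plot reversals per unit of tracked time against dose.

I'll build more strains only if that plot or other evidence suggests that the phenotype flips. A hyperactive receptor would then test strong drive without the chemical, though at a single level. To restore switching, my first try would be to delete a nonessential positive regulator and repeat the series. Rescue would fit excess signaling without proving it.

The annotation will follow the curve. If the mutant exceeds wild type and never drops below it, I'll write "inhibitor over this range." If it stays low or climbs to a lower level, I'll favor a positive component, unless basal signaling is already high, in which case I'll reduce that and retest. If it starts high and collapses, I'll send the group the entire curve and tell them not to write "required activator."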